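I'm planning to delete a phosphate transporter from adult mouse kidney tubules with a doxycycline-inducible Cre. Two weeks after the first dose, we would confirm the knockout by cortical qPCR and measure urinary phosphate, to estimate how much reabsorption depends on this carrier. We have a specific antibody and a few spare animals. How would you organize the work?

Use the spare mice first. A renal transporter can persist well after its mRNA disappears, making its contribution look too small. Whether yours does is unknown.

At two weeks, measure transcript and membrane protein in the same cortex samples from knockouts and controls. Protein loss is one minus the knockout-to-control ratio of β-actin-normalized signals. If only the transcript has dropped, try another two to three weeks and measure again. If neither has, check recombination and reinduce. Collect urine for phosphate once both have fallen by around 90%.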